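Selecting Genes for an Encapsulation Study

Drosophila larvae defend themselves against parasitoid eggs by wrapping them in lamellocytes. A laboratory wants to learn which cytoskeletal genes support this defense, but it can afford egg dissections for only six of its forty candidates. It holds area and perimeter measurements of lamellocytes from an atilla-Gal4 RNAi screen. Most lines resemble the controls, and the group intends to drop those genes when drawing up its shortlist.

Each outline reflects both a gene's function and how much of its protein survived RNAi. Lamellocytes develop in about two days, and atilla-Gal4 turns on only during differentiation. A normal outline may thus reflect leftover protein, and the shortlist could omit important genes.

Before dropping candidates, retest them with Tep4-Gal4. Although known as a progenitor driver, it is also stronger than atilla-Gal4 in lamellocytes. That ranking rests on reporter brightness, so confirm depletion by staining where possible. The target should fade from lamellocytes and remain in adjacent plasmatocytes.

Use two hairpins per gene, with luciferase RNAi as the baseline. Require stellate cells from a frl, Rac2 or Cdc42 control before interpreting a batch. WAVE and Arp2/3 cannot serve this purpose, because lamellocytes look normal without them.

Rank genes by reproducible changes in area or circularity (4π × area / perimeter²), and take the best six to dissection. Only that separate assay can show impaired encapsulation. If a knockdown reduces lamellocyte numbers, retest it with a later driver, since progenitors may be affected.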